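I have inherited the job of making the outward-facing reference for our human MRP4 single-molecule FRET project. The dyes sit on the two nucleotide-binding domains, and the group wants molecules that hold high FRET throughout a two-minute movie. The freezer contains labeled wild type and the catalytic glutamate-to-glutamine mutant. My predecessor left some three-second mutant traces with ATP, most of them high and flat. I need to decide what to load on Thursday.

Three seconds would make even cycling molecules look locked. Blocking hydrolysis still lets closure reverse, so this mutant might reopen as quickly as wild type. Vanadate could fail too, by leaving most molecules open.

I will therefore load mutant, wild type plus 1 mM orthovanadate, and plain wild type, each with 5 mM Mg-ATP and saturating substrate. Using dim illumination and long movies, I will measure closed occupancy and bleach-corrected dwell time. My reference must clearly outlast plain wild type, and keeping half closed for two minutes takes a lifetime near three minutes.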